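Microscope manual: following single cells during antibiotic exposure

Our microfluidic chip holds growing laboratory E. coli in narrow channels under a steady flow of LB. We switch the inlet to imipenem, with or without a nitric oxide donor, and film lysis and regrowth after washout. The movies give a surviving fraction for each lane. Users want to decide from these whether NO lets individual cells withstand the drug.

1. Before calling NO ineffective, grow and treat parallel lanes in minimal salts with 0.4% glucose at identical flow and nonlethal donor dose. LB can conceal protection, probably by sustaining proton motive force, however many cells you film.
2. Confirm that imipenem kills under both feeds, so that rescue would be visible.
3. Perfuse CCCP, near 50 µM but sublethal, with and without drug, because uncoupling provides a positive control.
4. Test matched cultures with 1 µM DiSC3(5) in a fluorometer after 15 minutes of NO. A larger rise in glucose, scaled to untreated and depolarized references, links better survival to depolarization.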